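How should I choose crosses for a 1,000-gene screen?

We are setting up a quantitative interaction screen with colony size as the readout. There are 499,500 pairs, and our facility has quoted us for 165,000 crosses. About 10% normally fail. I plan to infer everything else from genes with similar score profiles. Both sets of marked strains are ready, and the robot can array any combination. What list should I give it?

Most people would start by sampling pairs uniformly, which is sensible if at least 60% will yield scores. You will have about 30% after failures. At 50% or less, I would cross a random reference panel against the entire collection. Between those levels there is no clear choice.

The likely reason is that your imputation must identify similar genes from partners tested against both. With N genes and coverage f, uniform sampling provides about Nf² of those, or roughly 90 for you. The panel below provides about 140, even after failures.

1. Hold back at least 3,000 crosses for validation.
2. Find the largest m with m(1,000 − m) + m(m − 1)/2 ≤ 162,000. That is 177 genes, costing 161,247 crosses.
3. Pick those genes randomly and cross each with all 999 others, including fellow members. Spend what remains on random pairs with neither gene in the panel.
4. Order each gene's neighbors by Euclidean distance across shared partners, correcting for how many there are.
5. For a pair A–B, take A's scores with the five closest neighbors of B that were tested against A. Do the reverse for B. Then add 25 scores linking the two sets of neighbors, going further down both lists wherever data are missing.
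6. Train a linear regression on those 35 inputs and apply it to the untested pairs. This generally beats averaging neighbors.
7. Calculate the correlation between predicted and observed validation scores. Never let those scores enter the distances, inputs or training. Cross-validating on panel pairs alone can mislead you about the untested block.

Expect modest accuracy, particularly for positive interactions and genes unlike anything in the panel. At your coverage, network and genomic features are worth adding.

Results differ between labs, and the cutoff is approximate. If you can get a similar dense map, thin it repeatedly to 30% each way and estimate the gain before paying.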